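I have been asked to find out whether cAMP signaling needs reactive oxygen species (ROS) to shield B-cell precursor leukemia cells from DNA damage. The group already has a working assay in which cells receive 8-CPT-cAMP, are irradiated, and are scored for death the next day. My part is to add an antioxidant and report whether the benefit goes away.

My reflex would be N-acetylcysteine, but with this analog it kills such cells outright, although they tolerate either compound separately. I would mistake those deaths for a need for ROS. Showing that ROS had dropped would not save me, since ascorbate also scavenges and does not cause that killing.

I'll therefore give 100 μM ascorbate for an hour, add 100 μM agonist, and irradiate 45 minutes later. I need vehicle, each compound and the mixture, all with unirradiated twins.

The first tube I read at 24 hours will be the unirradiated mixture. If it is clearly worse than either single treatment, I need a different antioxidant, because subtraction cannot undo a toxic interaction.

Otherwise, I'll compute 1 − (irradiated viability / twin's viability) for each treatment. Protection is how far the agonist lowers that number. I also need CellROX Green two hours after irradiation to show that ascorbate did its job. If ROS drop and protection stays, that counts against dependence. If both drop, I'll confirm with another scavenger that passes the mixture check.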